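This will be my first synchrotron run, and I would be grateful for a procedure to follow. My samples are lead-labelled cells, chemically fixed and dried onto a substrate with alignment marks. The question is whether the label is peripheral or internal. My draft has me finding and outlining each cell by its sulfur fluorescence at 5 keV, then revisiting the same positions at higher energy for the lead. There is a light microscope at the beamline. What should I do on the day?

What stands out is that your cells would receive a 5 keV scan before you had recorded where the lead is. That exposure can shrink them, fixed and dried though they are, so peripheral lead could end up looking internal. Alignment marks cannot rescue the overlay, because they track the substrate and miss changes in cell shape. The essential correction is to measure lead first and sulfur last.

The cause may be dose, which in a thin sample scales as fluence × photon energy × mass energy-absorption coefficient. Photon for photon, that is around tenfold greater at 5 keV than at 15 keV. However, the amount of shrinkage is not established and groups have had differing results, so let step 5 tell you what happens on your setup.

1. Find and photograph your cells with the light microscope. Reserve a few others for focusing and choosing dwell times, particularly at low energy.
2. Pick the lowest energy that yields a good label peak. For lead, 14 keV works.
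3. Map lead across the entire batch before any low-energy work, and save complete spectra. If native elements already reveal the cell edges, you need no further scan.
4. Otherwise, finish at 5 keV, dwelling just long enough for a readable outline. The cell may contract even while you collect it.
5. Take new photographs and measure them against the originals. Examine the maps for warping in the slow scan direction too.
6. Fit the spectra and register on a mark. Check the outline against a native element, such as zinc, in the 14 keV data. If they are more than about one beam width apart, turn down the dose, or rely on the 14 keV outline or the first photograph.
7. Correct for Pb Mα (2.35 keV) overlapping S Kα (2.31 keV). Calibrate a scale factor on a sulfur-free lead standard, and subtract the scaled Pb Lα map from sulfur only where the maps align. Failing that, use phosphorus as your outline.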